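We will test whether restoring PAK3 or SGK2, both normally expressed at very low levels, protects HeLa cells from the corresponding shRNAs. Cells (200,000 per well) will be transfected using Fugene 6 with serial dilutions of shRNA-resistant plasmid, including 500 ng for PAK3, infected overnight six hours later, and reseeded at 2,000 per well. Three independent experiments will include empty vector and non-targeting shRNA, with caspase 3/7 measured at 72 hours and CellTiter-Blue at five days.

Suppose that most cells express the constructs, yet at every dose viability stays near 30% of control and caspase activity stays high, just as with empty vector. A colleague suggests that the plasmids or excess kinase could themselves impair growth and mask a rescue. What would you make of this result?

If I called this killing off-target and turned out to be wrong, what would have hidden the rescue? I'll start with the colleague's idea. Transfection and excess kinase can both harm cells, but empty vector already accounts for the general burden of DNA and reagent. Kinase toxicity should vary with dose, and because endogenous expression is so low, even the dilute doses should supply enough protein to replace it. To give a flat result, toxicity would have to offset rescue almost exactly at every dose, in both viability and caspase activity, for two different kinases. I find that very unlikely, and kinase plasmid with non-targeting shRNA would reveal any such toxicity directly.

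Next I wonder whether transient expression fades too soon. Plasmids dilute as HeLa cells divide, which could weaken protection by day five. But the constructs arrive before the shRNAs, most cells express them, and caspase activity is already unrelieved at 72 hours. If even half the cells were fully protected, I would expect viability of roughly 65% instead of 30%. Fading might shrink that gain, but it should hardly erase it in both assays.

What the controls really cannot see is whether the expressed protein does the endogenous protein's job. A wrong isoform or a disruptive tag could give expression without function. That deserves a look at the constructs, but nothing here suggests it, and it would have to affect both kinases. Meanwhile, a non-targeting shRNA cannot control for the sequence-specific off-target effects of the active hairpins.

I would therefore read this as a real failure to rescue, most likely because the shRNAs kill through something other than loss of PAK3 or SGK2. Masking by the plasmids is a poor explanation, and I would not claim that HeLa cells depend on either kinase. The cleanest confirmation is to knock out each gene and see whether the cells survive yet are still killed by its shRNA.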